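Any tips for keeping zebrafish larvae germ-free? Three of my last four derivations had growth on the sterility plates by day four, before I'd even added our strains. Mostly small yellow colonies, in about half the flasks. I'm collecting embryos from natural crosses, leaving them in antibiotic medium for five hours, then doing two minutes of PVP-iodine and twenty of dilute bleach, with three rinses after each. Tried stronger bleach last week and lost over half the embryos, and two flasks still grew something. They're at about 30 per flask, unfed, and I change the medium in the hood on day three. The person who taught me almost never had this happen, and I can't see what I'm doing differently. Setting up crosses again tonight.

My best bet is carryover on debris or dead eggs, which shelter bacteria from bleach. Yellow colonies fit common tank water organisms, although color won't identify them. Go back to your original bleach strength and concentrate on getting cleaner embryos into it.

- Tonight, use clean crossing tanks with fresh water and don't feed the adults in them. Collect within an hour of spawning, rinse thoroughly, and pick only clean, fertilized embryos into antibiotics. Sort again just before the iodine.
- Make the disinfectants fresh, using a recently opened bleach bottle. The usual concentrations are 0.1% PVP-iodine and 0.003% sodium hypochlorite, calculated from the label. Treat small batches, invert gently so nothing clumps, and move to a new sterile tube and pipette after bleaching.
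- Contaminated medium or rinse solution is the next suspect, particularly as stronger bleach didn't cure it. Autoclave a fresh batch and use single-use aliquots, since some small water bacteria pass through filters. Replace the antibiotic stocks if they're old.
- The day three change is the other likely entry point. Use a new pipette for each flask, keep the necks dry, and keep bottles out of the water bath.

To tell these apart in one run, plate the final rinse and sample each flask on day one, before the change and on day four. Include embryo-free flasks, changing the medium in only half. Growth only with embryos before the change suggests carryover, growth in untouched blanks implicates the medium or setup, and growth only in changed blanks points to that step. Keep plates at 28 °C for at least five days, as these organisms can be slow.

For this round, use 10 to 15 embryos per flask and set up spares, so one dirty egg costs you less. If it happens again, split a clutch with the person who taught you and derive side by side, which often reveals a step neither of you thought to mention.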